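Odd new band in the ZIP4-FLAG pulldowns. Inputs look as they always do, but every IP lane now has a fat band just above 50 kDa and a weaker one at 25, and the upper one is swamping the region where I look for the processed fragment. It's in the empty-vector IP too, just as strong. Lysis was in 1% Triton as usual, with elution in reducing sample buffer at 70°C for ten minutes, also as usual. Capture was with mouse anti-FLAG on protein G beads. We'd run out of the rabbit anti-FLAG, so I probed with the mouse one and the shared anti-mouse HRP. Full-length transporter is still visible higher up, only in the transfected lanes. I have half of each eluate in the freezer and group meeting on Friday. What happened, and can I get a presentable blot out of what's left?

Those are the heavy and light chains of your capture antibody. Reducing elution has always released them, but your anti-rabbit secondary didn't see them, and the anti-mouse does. The equally strong bands in the empty-vector IP fit that, and your frozen eluates should be fine.

The best fix for Friday is to rerun with borrowed or rush-ordered rabbit anti-FLAG and your usual anti-rabbit secondary, since you know that works. Directly conjugated anti-FLAG HRP is also good, as it needs no secondary. Otherwise, keep the mouse primary and use a light-chain-specific anti-mouse HRP, which clears the 50 kDa region but leaves the 25 kDa band. A secondary that prefers native IgG, such as TrueBlot, is another option, though it needs thoroughly reduced, denatured samples and may leave some signal after your 70°C elution.

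Load only half of what remains if signal allows, so you have a second attempt. Add fresh DTT, warm gently without boiling, and include the inputs and empty-vector IP. A real fragment should appear only in transfected lanes.

I'd use a fresh gel, because stripping often leaves signal from bands that strong. If no reagent arrives in time, show the current blot with the IgG chains labeled. It supports the full-length pulldown, though it can't tell you about the fragment.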